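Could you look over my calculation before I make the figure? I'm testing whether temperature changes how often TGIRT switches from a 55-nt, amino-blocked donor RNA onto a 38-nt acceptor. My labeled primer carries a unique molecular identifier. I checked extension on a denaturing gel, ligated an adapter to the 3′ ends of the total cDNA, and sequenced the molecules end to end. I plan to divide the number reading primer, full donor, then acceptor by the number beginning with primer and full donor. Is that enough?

Products of the same length can come from different templates. That matters when switching is scored from gel bands, because the enzyme can enter a second donor at its end or internally despite the block, and free primer can apparently initiate at template ends. Either route can put cDNA without acceptor in the expected band.

Your counts come from complete reads, so you already know what each molecule contains. A jump to another donor reads as donor sequence, and a product primed directly on the acceptor lacks the donor copy. Your calculation is the right one.

Collapse the reads by molecular identifier. At each temperature, count the molecules that begin with a properly primed, completed donor copy, and then count those among them that continue into acceptor. Allow a few extra nucleotides at the junction, usually A. Divide the second count by the first and multiply by 100. Say in the legend whether you included acceptor reached after a second donor copy. The usual caution about library bias applies, but you have no bands to excise or correct.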